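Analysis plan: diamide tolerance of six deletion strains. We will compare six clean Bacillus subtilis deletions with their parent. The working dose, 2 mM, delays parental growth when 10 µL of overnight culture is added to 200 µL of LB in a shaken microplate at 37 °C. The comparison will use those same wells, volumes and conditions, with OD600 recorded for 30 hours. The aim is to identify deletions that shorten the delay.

Dose justification. A concentration chosen in broth needs recalibration when scattered cells must form colonies on agar. Liquid cultures probably clear diamide collectively, while diffusion replenishes it around single plated cells, so the useful plate dose can be about tenfold lower and have a narrow window. Here, both calibration and comparison take place in liquid at the same inoculum. We will use 2 mM as proposed.

Measurements. Overnight cultures will be matched for density, because the delay depends on it. Each strain will be grown from independent replicate cultures, and every microplate will carry at least three parental wells. Diamide-free wells will reveal any differences in ordinary growth. The endpoint is the time to OD600 0.5, with wells that never reach it recorded as exceeding 30 hours.

Interpretation. Strains more than one parental standard deviation faster than the parental mean will be shortlisted and ranked by mutant time divided by parental time. Shortlisted strains will be retested at several doses, since their order can change. Conclusions will apply to diamide tolerance in LB broth only.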